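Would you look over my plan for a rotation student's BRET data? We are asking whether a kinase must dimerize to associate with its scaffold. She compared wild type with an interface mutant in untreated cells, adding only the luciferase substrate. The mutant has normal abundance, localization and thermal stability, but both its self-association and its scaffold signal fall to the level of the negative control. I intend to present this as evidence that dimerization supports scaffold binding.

Go ahead with that interpretation. Interface mutants need a drug-binding control when the response is induced by a compound, because the mutation may lower occupancy as well as break dimers. Her cells were untreated, so there is no drug occupancy to lose. Subtract the donor-only background, compare wild type and mutant at matched acceptor-to-donor ratios across independent transfections, and show the self-association data beside the scaffold data. Report that disrupting the dimer interface removes basal scaffold association, as expected if dimerization supports it.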